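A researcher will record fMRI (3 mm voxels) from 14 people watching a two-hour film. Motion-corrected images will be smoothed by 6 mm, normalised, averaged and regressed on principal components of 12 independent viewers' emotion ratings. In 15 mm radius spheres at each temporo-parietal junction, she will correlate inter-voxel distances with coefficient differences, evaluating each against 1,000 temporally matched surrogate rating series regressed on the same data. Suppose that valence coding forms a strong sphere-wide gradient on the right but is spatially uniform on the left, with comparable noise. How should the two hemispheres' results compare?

The obvious expectation is a significant positive correlation on the right, where more distant voxels differ more in valence coefficient, and none on the left, where differences reflect only noise. Smoothing could seem to undo this, because it makes neighbouring voxels alike and can produce a positive distance correlation without any gradient. However, the surrogate ratings are regressed on the same smoothed data, so the null distribution contains that effect too. A 6 mm blur also leaves a strong gradient across a 30 mm sphere largely intact. The expected contrast therefore holds: the right should exceed its surrogate null, while the left should fall within its own, even if its raw correlation is above zero.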